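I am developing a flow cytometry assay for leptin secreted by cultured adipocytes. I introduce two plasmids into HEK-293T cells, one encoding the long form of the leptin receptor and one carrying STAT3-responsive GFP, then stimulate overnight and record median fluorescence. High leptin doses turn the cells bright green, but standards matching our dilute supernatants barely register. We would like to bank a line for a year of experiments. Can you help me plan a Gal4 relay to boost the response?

First find out how the existing circuit performs with its receptor integrated. Transiently transfected cells carry very different plasmid loads, which probably distorts receptor levels and background, and their EC50 can be over a hundred times too high. Changing DNA amounts moves the average load without making it uniform. Your readout still depends on receptor-driven transcription, so the concern applies on a cytometer too.

1. Clone the constitutively expressed receptor into a Sleeping Beauty transposon with blasticidin resistance. Preferably, put the GFP reporter in another with puromycin resistance.
2. Treat 600,000 cells for 16 hours with 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine.
3. Select for about ten days, starting at 5 µg/mL blasticidin and, if applicable, 2.5 µg/mL puromycin. Untransfected cells must die.
4. Give the pool vehicle or leptin in triplicate for about 24 hours, spanning 1 pM to 10 µM as your stock permits. Transfect the reporter beforehand if it is not integrated. Include transiently co-transfected and receptor-free cells with identical reporter, medium and timing.
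5. Fit fluorescence to Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), where c is leptin concentration and h is the Hill slope. Make sure you reach both plateaus, and compare log EC50 between independent runs.
6. Check that your supernatant range gives graded signals exceeding the vehicle mean plus three standard deviations.
7. Since you want a bank, sort single cells and screen a few dozen clones. Build the relay only if stable cells remain inadequate.
8. Validate your chosen clone with a leptin receptor antagonist, in adipocyte medium, and over successive passages.

The size of the effect is known from just one receptor and cell line, so rely on your own comparison in step 4.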